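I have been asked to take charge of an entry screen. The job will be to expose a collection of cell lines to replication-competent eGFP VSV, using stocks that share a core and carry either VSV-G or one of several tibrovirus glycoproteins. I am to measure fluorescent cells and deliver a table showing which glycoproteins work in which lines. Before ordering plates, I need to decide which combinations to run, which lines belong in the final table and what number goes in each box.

A green cell tells me two things: the glycoprotein got the core inside, and the cell let the core express eGFP. A dark cell does not tell me which of those failed. I am tempted to let VSV-G settle whether a line supports the core, since it infects most lines, but only its successes settle that. SNB-75 and RXF-393 resist it and are still efficiently infected through Beatrice Hill virus G. If I filtered on VSV-G, I would delete real positives.

So I need the complete grid. A couple of backup envelopes will not do, because those lines also turn away at least one tibrovirus glycoprotein each, and I might pick the wrong backups.

First, I will give every line every stock at MOI 3. A susceptible reference line will get the same set, and each line will have virus-free wells for background.

Second, I will read at 24 and 72 hours. Signal comes late in some cells, such as mosquito C6/36, and I do not want to confuse slow with negative.

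Third, I will sort the lines by their best envelope. One strong signal earns a place in the table. If VSV-G fails in such a line while working on the reference, I can put that failure down to VSV-G-mediated entry without knowing the host feature behind it. Lines that show only traces or nothing will be listed as unresolved, because a block after entry remains possible there.

Fourth, I need a score. Suppose an envelope infected 40% of cells in two lines, while VSV-G infected 80% in one and 2% in the other. The ratios would be 0.5 and 20, a fortyfold gap created entirely by the control.

I will therefore enter the percentage of positive cells in each box, show VSV-G beside the rest, and order enough plates for every combination.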